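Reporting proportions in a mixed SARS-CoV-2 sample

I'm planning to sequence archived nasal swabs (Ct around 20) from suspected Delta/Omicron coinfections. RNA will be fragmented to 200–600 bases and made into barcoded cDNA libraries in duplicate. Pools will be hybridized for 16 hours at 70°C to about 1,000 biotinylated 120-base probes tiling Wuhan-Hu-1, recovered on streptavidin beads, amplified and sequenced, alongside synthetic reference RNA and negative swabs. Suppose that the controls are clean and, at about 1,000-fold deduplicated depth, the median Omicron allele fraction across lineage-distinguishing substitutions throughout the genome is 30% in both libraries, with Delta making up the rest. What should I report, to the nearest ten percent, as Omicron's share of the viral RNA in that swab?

Hybrid capture relies on pairing along a long probe, so a 120-base bait tolerates scattered mismatches far better than a short PCR primer does. About 1,000 such probes cover the 30 kb genome roughly fourfold, and each 200–600-base fragment offers several places to bind.

Could Wuhan-Hu-1 probes nevertheless under-recover Omicron? To distort this estimate, they would have to do so at most of the informative sites. Both lineages differ from the reference by only a few bases per thousand overall, so a typical probe meets no mismatch or just one or two, which matters little even at 70°C. Omicron's densely mutated spike segments and deletions could cause local dips, but the median across genome-wide substitutions is resistant to a minority of skewed sites.

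At 1,000-fold deduplicated depth, sampling error is roughly 1.5 percentage points per site. The duplicate libraries agree and the controls are clean, so the allele fraction is a sound measure at the precision you need.

Report **Omicron as about 30% of the viral RNA**, with Delta about 70%.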